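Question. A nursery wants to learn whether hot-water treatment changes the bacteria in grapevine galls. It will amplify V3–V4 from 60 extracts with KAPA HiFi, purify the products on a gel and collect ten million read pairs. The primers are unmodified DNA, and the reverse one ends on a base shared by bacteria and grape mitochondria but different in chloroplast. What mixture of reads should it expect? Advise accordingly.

Model answer. The selectivity here depends on an intentional flaw surviving in the presence of something that repairs flaws. A badly paired primer end hinders copying only while it is there. An enzyme that checks its work can cut back to a properly paired base and carry on.

The flaw is the chloroplast mismatch, and the repair comes from KAPA HiFi's proofreading activity. The nursery should therefore be prepared for what standard primers give: roughly 80–90% chloroplast, 5–20% mitochondria and few bacteria. With so little bacterial depth, a real treatment effect could be missed. This prediction is not certain, because it rests on other primers and templates, and laboratories disagree. There is one unexplained case of suppression in galls with a proofreading mix and no reported protection.

A single terminal mismatch can remove nearly all chloroplast reads without a blocker, provided that it stays on the primer. The nursery should use a phosphorothioate bond between the last two bases from the outset, or change to non-proofreading Taq. It should then sequence a few extracts with standard and mismatched primers and check that chloroplast almost disappears. Only then may it provisionally expect 30–90% bacterial reads, with the rest mostly mitochondrial. At 30%, with 30,000 bacterial reads per sample and a pooling margin of 1.5, ten million usable pairs would cover about 66 samples.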